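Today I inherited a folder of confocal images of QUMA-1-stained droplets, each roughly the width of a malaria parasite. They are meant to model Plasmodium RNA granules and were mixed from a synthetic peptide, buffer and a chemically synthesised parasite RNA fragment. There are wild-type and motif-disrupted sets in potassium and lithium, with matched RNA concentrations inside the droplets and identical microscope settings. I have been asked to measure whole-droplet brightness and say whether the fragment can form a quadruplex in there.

A rushed answer could wrongly dismiss these images as contaminated by DNA signal, just because they involve QUMA-1 and Plasmodium. That worry belongs to fixed parasites, where much of the staining appears nuclear and is lost with DNase, so whole-cell brightness exaggerates the RNA contribution. Does anything here play the part of the nucleus? The ingredients are peptide, buffer and synthetic RNA. There is no DNA, so I have no reason to request digestions, and whole-droplet intensity is the right measurement.

I will outline the droplets in transmitted light so that I do not miss dim ones, take the mean intensity within each, and subtract the local background. I will then summarise by independent preparation and compare the four conditions. If the wild type is brighter in potassium than in lithium, and the disrupted fragment largely loses that difference, I will report support for quadruplex formation in the droplets.

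My conclusion will cover this model only, since it cannot tell me how much of the RNA folds in a living parasite.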